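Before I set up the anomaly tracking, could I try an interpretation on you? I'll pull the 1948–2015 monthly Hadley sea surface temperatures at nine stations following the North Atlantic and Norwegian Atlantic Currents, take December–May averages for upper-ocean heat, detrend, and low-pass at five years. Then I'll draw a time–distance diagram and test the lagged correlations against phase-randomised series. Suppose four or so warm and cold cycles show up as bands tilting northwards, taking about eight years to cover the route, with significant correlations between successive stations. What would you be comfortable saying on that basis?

December–May catches my eye, since it runs later than the usual winter window. Could including spring change the picture? At these latitudes the mixed layer stays deep into April, and May water still largely carries the winter anomaly, so those months sample much the same heat reservoir. Any shallow May warming affects one month in six, and the five-year filter removes most of that weather noise. To manufacture your tilt, spring would need its own strong decadal signal, arriving years later at successive stations. Moving the centre of the window by a month or so everywhere cannot do that, so I'd keep it.

With about four cycles tilting the same way, and correlations that beat surrogates with the same autocorrelation, I'd be comfortable saying that upper-ocean temperature anomalies repeatedly propagate polewards along the North Atlantic and Norwegian Atlantic Currents, taking about eight years. They recur roughly every 15 to 17 years in this record. If your route is around 5,000 km long, that gives a propagation speed of roughly 2 cm per second.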